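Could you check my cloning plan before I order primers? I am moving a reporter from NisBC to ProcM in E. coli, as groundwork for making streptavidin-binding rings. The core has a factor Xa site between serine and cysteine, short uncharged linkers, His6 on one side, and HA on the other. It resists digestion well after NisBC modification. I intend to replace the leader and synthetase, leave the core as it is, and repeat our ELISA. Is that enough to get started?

Yes, go ahead. A change of synthetase calls for retagging when a densely charged tag or linker lies near the ring, since the enzyme treats it as part of the substrate. FLAG, for instance, can work with NisBC and fail with ProcM. Your core already has HA and His6, the preferred starting pair for ProcM, and your linkers add no charge. There is no reason to alter it.

Install the ProcM leader and coexpress the precursor with ProcM. Split the sample, treat one portion with factor Xa, and give the other buffer alone. Capture through His6 and detect HA, then multiply the ratio of treated to untreated signal by 100 to obtain percent resistance.

Run the usual background controls, which are the precursor without ProcM and an alanine substitution at each ring-forming position. Add a serine-to-threonine variant, where reduced but continuing protection argues for closure by the enzyme. Should your reporter read at background, check ProcM with a natural substrate, look for 18 Da losses from dehydration, and use fragmentation to test for the ring.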